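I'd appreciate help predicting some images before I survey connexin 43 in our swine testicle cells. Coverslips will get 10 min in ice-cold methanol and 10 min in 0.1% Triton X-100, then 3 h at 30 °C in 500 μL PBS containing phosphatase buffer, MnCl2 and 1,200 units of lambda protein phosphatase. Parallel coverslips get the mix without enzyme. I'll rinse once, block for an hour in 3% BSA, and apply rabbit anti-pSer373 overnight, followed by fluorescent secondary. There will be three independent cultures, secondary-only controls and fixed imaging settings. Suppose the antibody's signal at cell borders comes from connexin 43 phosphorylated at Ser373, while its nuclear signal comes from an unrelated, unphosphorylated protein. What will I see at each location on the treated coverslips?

The border staining should disappear or fall sharply on the treated coverslips, while the nuclear staining should stay about as bright as it is without enzyme.

Lambda phosphatase removes phosphate from serine, threonine and tyrosine, and your fixation and permeabilization give it access to the cytoplasmic tail of connexin 43. The connexin stays at the junctions, but the antibody loses the phosphorylated Ser373 it recognizes. The nuclear protein has no phosphate to lose, so its epitope is unchanged.

Could the enzyme dim the borders just by binding there? It would have to occupy most of the sites and stay bound through a rinse, an hour of blocking and an overnight antibody incubation. Your dose is roughly a microgram or two, on the order of 0.1 μM, and the enzyme binds its substrates only transiently, so that is not a realistic explanation.

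At fixed settings, expect bright border puncta and nuclei without enzyme, faint or blank borders with persistent nuclei after treatment, and only background in the secondary-only controls.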